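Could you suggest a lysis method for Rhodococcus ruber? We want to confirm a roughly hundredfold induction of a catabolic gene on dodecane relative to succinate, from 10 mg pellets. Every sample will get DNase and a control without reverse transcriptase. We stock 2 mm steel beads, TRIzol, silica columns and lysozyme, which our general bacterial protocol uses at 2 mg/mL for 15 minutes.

Genomic DNA posing as transcript is the usual fear, but you have both a treatment and a control for that.

I'd look harder at the word "general". All-purpose doses tend to be worked out on cooperative targets, and a target that needs more can give so little that it seems to be a different sort of thing. When malaria parasites are drugged to let detergent drain their cytosol, a dose that clears the standard marker leaves certain other proteins behind. Nobody knows why, but they look organellar until the dose goes up.

Your protocol would probably leave the RNA behind too. You would blame the waxy envelope, give up on lysozyme, and lose most of your samples to the steel beads.

Rhodococcus actually lyses very dependably with twenty times that concentration and a longer wait. Remove all liquid from the pellet, add 100 µL of 40 mg/mL lysozyme, and hold it at 37 °C for an hour. SDS adds no benefit. Go straight into the column kit's lysis buffer and follow its instructions. Leave the TRIzol on the shelf, as it doesn't give intact RNA after this treatment.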